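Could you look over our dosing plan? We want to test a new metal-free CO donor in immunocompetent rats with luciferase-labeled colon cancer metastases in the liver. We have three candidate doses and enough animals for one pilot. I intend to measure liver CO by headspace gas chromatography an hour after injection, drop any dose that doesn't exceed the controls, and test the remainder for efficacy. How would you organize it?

Keep all three doses until you have seen tumor growth. In immunocompetent mice with breast cancer lung metastases, CO-116 can work without measurably raising lung CO at one hour, probably because the body's own CO obscures a small addition. In NSG mice with human tumors, effective doses do raise tissue CO. Neither pattern can be assumed for your donor in rats, so use the pilot to check.

1. Fix the selection rule now. A reasonable first choice is the lowest tolerated dose that slows growth by a meaningful amount, with its 95% confidence interval entirely on the side of benefit.
2. Pair each dose with its matched CO-depleted product. Start with about six tumor-bearing rats per group for two to four weeks, monitoring weight. Base the amounts on your own donor's tolerability, since the CO-116 mouse dose may not transfer.
3. Run any competing schedules at the same time and at equal weekly totals, so that differences between cohorts can't pass for schedule effects.
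4. Image weekly. Fit ln(signal) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations, clustered by rat. Your rule applies to d, the difference in growth rate, whose interval should lie below zero.
5. Confirm the response in liver sections. Treat any reduction in nuclear SP1 staining as support only.
6. Measure liver CO shortly after dosing and at one hour. Include a tissue-free blank and a CO-spiked homogenate, and repair the assay if either fails.
7. Work out the rats needed per group to see a rise, using 16×(standard deviation/difference)² and your own liver variability. A rise two-thirds the size of the standard deviation needs about 36, so a flat result from six would say little.

Let liver CO support the choice only if it follows response across your doses. Advance the dose that passes the growth and tolerability rule, and don't disqualify it on a flat CO reading alone.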